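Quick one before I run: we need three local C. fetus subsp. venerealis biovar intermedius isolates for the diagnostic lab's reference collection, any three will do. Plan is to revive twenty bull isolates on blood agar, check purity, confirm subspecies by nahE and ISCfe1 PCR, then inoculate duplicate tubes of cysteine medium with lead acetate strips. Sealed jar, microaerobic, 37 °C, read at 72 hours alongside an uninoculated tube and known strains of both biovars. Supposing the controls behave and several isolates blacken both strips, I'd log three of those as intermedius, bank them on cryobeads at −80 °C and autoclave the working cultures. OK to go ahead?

Hydrogen sulfide is a gas, so the first question is whether a strip reports on its own tube or on the whole jar. Strong producers could in principle darken their neighbours' strips. However, the uninoculated tube and the known biovar venerealis strain share that atmosphere for the same 72 hours. If their strips stay white while both strips from a candidate blacken, drifting gas is an unlikely explanation. The uninoculated tube also covers sulfide released by the medium, and the negative strain shows that this sensitive method is not simply scoring all growth as positive.

Identity matters next, because C. fetus subsp. fetus also produces sulfide, as does the preputial commensal C. sputorum. Blackening alone would therefore not establish intermedius. Here, though, nahE identifies the species, ISCfe1 supports subspecies venerealis, and the purity check guards against a sulfide-producing passenger. Molecular and biochemical subspecies assignments sometimes disagree, but glycine tolerance has its own reproducibility problems and would not be a decisive referee. The strip is only being asked to separate two biovars within an already identified subspecies.

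Field isolates might also revive more slowly than laboratory-adapted controls, leaving some true producers negative at 72 hours. That would matter for a prevalence estimate or for labelling the negatives as biovar venerealis. It does not undermine the selection of any three clear positives. Likewise, some isolates could be the same clone, but the collection has not asked for diversity.

Provided the controls behave as described, the risk of mislabelling appears low, and there is good reason for confidence in three pure, PCR-confirmed isolates that blacken both strips. Go ahead as planned.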